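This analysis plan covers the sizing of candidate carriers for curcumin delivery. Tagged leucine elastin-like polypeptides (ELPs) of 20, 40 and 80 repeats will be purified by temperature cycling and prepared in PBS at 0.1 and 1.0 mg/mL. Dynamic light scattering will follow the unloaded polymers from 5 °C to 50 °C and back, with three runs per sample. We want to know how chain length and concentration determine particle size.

Each run will use a separate aliquot whose starting size has been verified. Repeating runs in one cuvette assumes that cooling resets the sample. That holds for the 80-repeat leucine ELP near 5 °C, but it fails for at least one tagged 20-repeat construct. After heating and a few cold minutes, that construct leaves visible precipitate at 1.0 mg/mL and submicron particles at 0.1 mg/mL. A 40-repeat version retains particles at the higher concentration and dissolves at the lower. Published results are mixed across labs, so we will determine how our constructs behave.

1. We will pilot each purification. A small portion will go through the warm step and warm spin, be resuspended to working concentration in ice-cold PBS, be mixed gently on ice for 30 minutes and be spun cold. Pellet and supernatant will be run on a gel beside unheated material.
2. If the protein is in the supernatant, purification will proceed unchanged. If much is in the pellet, we will shorten the warm step, bath sonicate on ice before the cold spin and confirm recovery before scaling up. Pellets will be kept until the protein is accounted for.
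3. The 20-repeat stock will spend as little time as possible above its transition, including at room temperature, particularly above about 0.4 mg/mL. Thawed 1.0 mg/mL stock will receive 30 minutes of sonication on ice, a serviceable treatment that does not prevent precipitation on reheating.
4. We will require a size under about 10 nm at 5 °C before starting a run. A clear appearance will not qualify a sample.
5. We will record heating and cooling separately, noting the time spent cold and any sediment, since settled material escapes the beam.

Carriers will be compared using first-heating sizes from aliquots that pass step 4, and sizes after cooling will be reported as a separate measure of reversibility.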